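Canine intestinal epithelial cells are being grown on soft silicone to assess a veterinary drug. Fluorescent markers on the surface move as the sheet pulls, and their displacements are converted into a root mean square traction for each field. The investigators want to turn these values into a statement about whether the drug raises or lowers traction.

Each reading depends on treatment and on coverage, c. Write control traction as C(c) and drug-treated traction as D(c). The effect is E(c) = ln[D(c)/C(c)], so

E(100) − E(80) = ln[D(100)/D(80)] − ln[C(100)/C(80)].

Suppose closure cuts C threefold while D stays constant. The difference is then ln 3, and E changes sign if D lies between the two control values. Matching at one coverage cannot expose this.

Therefore, measure all four conditions together, estimate that difference with a confidence interval across independent experiments, and plot C and D to see which changes. Such a drop is not established for every epithelium.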